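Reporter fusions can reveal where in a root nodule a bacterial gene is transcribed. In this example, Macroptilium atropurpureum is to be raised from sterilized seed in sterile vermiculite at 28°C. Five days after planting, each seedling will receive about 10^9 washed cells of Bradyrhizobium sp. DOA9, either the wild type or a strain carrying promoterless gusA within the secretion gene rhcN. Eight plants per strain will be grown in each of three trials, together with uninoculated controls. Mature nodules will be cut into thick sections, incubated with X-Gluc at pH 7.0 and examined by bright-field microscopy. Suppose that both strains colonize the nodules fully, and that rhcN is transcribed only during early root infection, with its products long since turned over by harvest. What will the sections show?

The detail to notice is that β-glucuronidase is a stable enzyme, so staining can outlast the transcription that produced it. Could early expression leave a blue trace in a mature nodule? Here the products have already turned over, and any enzyme made by the few infecting bacteria would also have been diluted enormously as they multiplied to fill the nodule. Nor is there a continuing source. Macroptilium forms determinate nodules, which lack the persistent infection zone that might keep an early gene active near the tip of an indeterminate one.

The sections from the fusion strain will therefore show no blue staining, even though the central tissue is full of bacteroids. They will look like the wild-type sections, which have no reporter, and incubation at pH 7.0 keeps background from the plant's own acidic glucuronidase low. Uninoculated plants will have no nodules. The blank sections correctly report that rhcN is not being transcribed at maturity, and seeing its earlier activity would require staining roots during infection.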